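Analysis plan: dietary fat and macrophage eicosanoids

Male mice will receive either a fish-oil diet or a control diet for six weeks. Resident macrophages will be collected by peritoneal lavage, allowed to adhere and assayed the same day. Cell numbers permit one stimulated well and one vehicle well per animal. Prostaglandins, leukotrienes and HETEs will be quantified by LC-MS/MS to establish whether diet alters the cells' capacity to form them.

Brief ionophore treatment can understate capacity in polarised mouse macrophages grown from bone marrow, where Staphylococcus aureus-conditioned medium (1%, 3 hours) is the better default. Our cells come directly from the peritoneum, and such macrophages respond well to ionophore. We will therefore use A23187 as usual, at 2.5 µM for 15 minutes. Because experience varies among laboratories, we will verify in the first samples that each product class rises above vehicle. Protein-normalised amounts will then be compared between diets, with the animal as the unit of analysis.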